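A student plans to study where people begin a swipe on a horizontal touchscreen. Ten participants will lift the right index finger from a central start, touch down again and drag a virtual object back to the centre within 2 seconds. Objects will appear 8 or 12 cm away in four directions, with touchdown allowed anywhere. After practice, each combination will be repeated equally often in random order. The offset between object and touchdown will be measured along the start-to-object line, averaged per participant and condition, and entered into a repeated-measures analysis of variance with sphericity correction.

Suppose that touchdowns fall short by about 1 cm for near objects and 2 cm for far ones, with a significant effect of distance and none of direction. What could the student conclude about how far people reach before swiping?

I first wonder whether the task forces the shortfall. Touchdown is allowed anywhere, so people need not land on the object, but that freedom is what makes their choice informative. The deadline could cut reaches short if it were tight, yet an out-and-back movement of 12 cm takes roughly a second, so I doubt that 2 seconds imposes much of a limit.

Could the averages conceal a mixture of accurate reaches and swipes begun near the centre? To produce these means, roughly one trial in six to eight would have to involve almost no reach. That seems less likely in a practised, repetitive task than a modest, regular undershoot, and the touchdown distributions would readily show it.

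I would therefore accept the straightforward reading. In this task, people reach most of the way towards the object before swiping, about 7 cm for an object at 8 cm and 10 cm for one at 12 cm. They reach farther for farther objects, but also fall short by more. No direction effect was detected, although ten participants cannot exclude a small one. Two distances do not establish a proportional rule, and the result does not say whether people stop short to save effort or for another reason.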